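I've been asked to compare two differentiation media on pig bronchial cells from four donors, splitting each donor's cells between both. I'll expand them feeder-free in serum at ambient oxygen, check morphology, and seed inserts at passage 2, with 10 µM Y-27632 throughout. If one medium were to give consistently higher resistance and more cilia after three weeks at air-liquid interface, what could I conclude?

Donor variation is the obvious objection, but every animal contributes to both groups.

What catches my eye is that the starting cells are approved on looks. A normal exterior can conceal an inability to finish a harder task, and pig airway cells can acquire just that during long expansion in ambient oxygen. Around passage 30 they still look well but nearly always come apart on differentiation, hence the use of 2% O₂ for long expansions. Would I merely be ranking media on failing cells?

That requires a long culture history, and mine will have had two passages. At that stage, with Y-27632 present, expansion oxygen makes little difference.

I could therefore read the result in the ordinary way: that medium supports better differentiation of these early-passage cells. I'll keep the usual incubator, seed at 200,000 cells/cm², and compare the media within each donor.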